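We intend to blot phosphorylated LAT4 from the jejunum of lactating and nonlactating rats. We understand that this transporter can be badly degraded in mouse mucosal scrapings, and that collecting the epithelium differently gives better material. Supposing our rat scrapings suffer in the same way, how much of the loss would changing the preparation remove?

Start with washed villi, released in 2 mM EDTA at 0–4°C, adding protease and phosphatase inhibitors at collection and lysis. A full-length band reflects the starting protein multiplied by the fraction surviving preparation. For mouse LAT4, scrapings can leave too little to measure, whereas villi leave enough. Those preparations differ in more than scraping, and neither reveals the starting amount, so no percentage rescue follows. Carrying the benefit over to rats is an assumption. Blot villi beside scrapings from one spare rat jejunum, and proceed with villi once their full-length band proves quantifiable.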